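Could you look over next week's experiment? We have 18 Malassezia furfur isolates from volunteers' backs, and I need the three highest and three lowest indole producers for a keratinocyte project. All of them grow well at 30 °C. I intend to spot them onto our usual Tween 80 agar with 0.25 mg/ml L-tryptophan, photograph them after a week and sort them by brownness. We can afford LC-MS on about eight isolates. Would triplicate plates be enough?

Move the screen to peptone-free mDixon, which matters more than replication. At your dose, Tween 80 agar can make a good producer look weak, because browning reflects the strain and its carbon and inorganic sulfur supply as well as its nitrogen source. Triplicates would simply repeat that error.

1. Per litre, combine 36 g malt extract, 10 g desiccated ox bile, 10 ml Tween 40, 2 ml glycerol and 20 g agar. Leave out peptone and ammonium.
2. Pour plates with 0, 0.1, 0.25 and 0.5 mg/ml tryptophan, keeping some uninoculated for background.
3. Photograph on days 4 and 8. Rank colony and agar colour against each isolate's zero-dose plate, before it saturates.
4. Give pale isolates about ten days on a second base, a glucose, salts and lipid medium with sulfate. Any that brown are unsuitable as lows.
5. Grow the finalists in broth for a week, and divide blank-corrected supernatant OD400 by culture OD600.

Spend your LC-MS runs on those finalists, with and without tryptophan, since even pale cultures can contain indoles.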